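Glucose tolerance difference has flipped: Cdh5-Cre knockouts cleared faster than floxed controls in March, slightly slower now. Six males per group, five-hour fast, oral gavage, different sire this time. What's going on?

My best bet is sampling noise plus litter effects around a small or absent genotype difference. With six males per group, oral glucose tolerance can easily change direction. I'd consider these causes in order:

1. Litter or cage is confounded with genotype. A new sire adds background variation, including Nnt status if you mix B6J and B6N. Plot individual curves by litter, cage and weight, and see whether one family or mouse drives either result.

2. Test conditions shifted. Compare the floxed controls across dates. If they moved, check time of day, diet, age, glucose solution and who gavaged.

3. Deletion differs between cohorts. Cdh5-Cre can recombine in the germline, leaving some controls with a null allele. Regenotype the sire and offspring, including the deleted allele. That band is informative in Cre-negative mice, whereas Cre-positive biopsies normally contain recombined endothelium.

Start with the plots and PCR, then analyze baseline-subtracted area under the curve across both cohorts, including cohort and its interaction with genotype.

If it remains unclear, run one decisive cohort of roughly 12 to 15 per genotype, using cohoused littermates from several sires. Keep the five-hour fast, give 2 g/kg blind to genotype, and sample at 0, 15, 30, 60 and 120 minutes, saving early plasma for insulin. Until then, treat March as unreplicated.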